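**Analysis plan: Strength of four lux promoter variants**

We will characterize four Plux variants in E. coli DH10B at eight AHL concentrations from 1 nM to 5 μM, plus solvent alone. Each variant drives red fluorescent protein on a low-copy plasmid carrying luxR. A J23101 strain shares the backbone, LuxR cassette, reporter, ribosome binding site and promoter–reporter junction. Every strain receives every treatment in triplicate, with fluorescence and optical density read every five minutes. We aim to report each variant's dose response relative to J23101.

**Reference.** Only J23101 wells given solvent alone will supply the denominator. LuxR combined with AHL can repress J23101 within our dose range, so matching the reference to each treatment could inflate the activities and distort the curves.

**Calculation.** After subtracting background from fluorescence F and optical density OD, we will average S = (dF/dt)/OD across exponential growth. Relative promoter units will equal S(variant at each dose)/S(J23101 with solvent).

**Diagnostics.** AHL-treated reference wells will be used only to estimate the fractional loss, r = 1 − S(with AHL)/S(with solvent). We will add a J23101 strain lacking LuxR and a PlacIQ strain carrying it, each with and without AHL. A decline confined to J23101 with both components will indicate specific repression, whereas a decline shared by PlacIQ will suggest a global effect. Normal growth will not count as evidence of a stable reference.

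**Reporting.** We will state the reference's LuxR and AHL status. Because the repression is documented under few conditions, we will report our own r values and apply no published correction.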